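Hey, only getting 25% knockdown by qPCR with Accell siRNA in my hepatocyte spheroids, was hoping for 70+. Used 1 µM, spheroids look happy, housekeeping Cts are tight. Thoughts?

I'd suspect limited penetration or serum interference first. Accell uptake suffers above roughly 2.5% serum, so dose in serum-free medium, with minimal BSA, for 72 hours. If you harvested earlier, timing alone could explain it.

Next round, compare 1 and 2 µM at days 3 and 7, redosing at feeds. Also try adding the siRNA during aggregation, at around 1,000 cells per spheroid, so the future core gets exposed. If they need serum to form, pretreat in 2D.

Run a positive control such as PPIB alongside, and don't normalise to it. If that drops well and your target doesn't, test three or four other sequences. If both disappoint, it's delivery, and I'd switch to RNAiMAX with 10 to 50 nM standard siRNA at seeding, or a GalNAc conjugate for primary hepatocytes.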